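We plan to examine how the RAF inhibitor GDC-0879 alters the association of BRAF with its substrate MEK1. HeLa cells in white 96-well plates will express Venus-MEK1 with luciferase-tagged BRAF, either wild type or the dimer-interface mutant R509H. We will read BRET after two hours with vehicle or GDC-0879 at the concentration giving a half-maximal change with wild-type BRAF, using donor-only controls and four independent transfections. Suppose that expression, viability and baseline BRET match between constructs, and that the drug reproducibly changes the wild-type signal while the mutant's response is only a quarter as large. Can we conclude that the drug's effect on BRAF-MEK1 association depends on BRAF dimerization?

Let's start with what sets the size of the BRET change. It depends on the fraction of BRAF that has bound drug, and on how much that binding alters the proximity or orientation of Venus-MEK1. A smaller response could come from either. Matched expression, viability and baseline BRET argue against scarce protein, sick cells or a grossly defective complex, while donor-only controls and independent transfections deal with bleed-through and chance. None of these tells us whether the mutant binds as much drug.

We chose a concentration at the wild-type midpoint, where the response is very sensitive to potency. For a simple saturation curve, wild type gives one half of its maximum and the mutant gives one eighth of that same maximum. Setting C/(C + EC50) to one eighth gives an EC50 of 7C. So a sevenfold loss of potency would reproduce our result exactly, even if the mutant responded fully at saturation. With a steeper curve, a smaller shift would suffice.

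Is such a shift plausible? R509 lies outside the ATP pocket, but at the end of the αC helix, whose position is coupled to both the dimer interface and inhibitor binding. GDC-0879 favors the inward helix conformation that dimers stabilize. The mutation could thus weaken binding, directly or through lost dimerization, while a drug-bound monomer still changes its association with MEK1 perfectly well. That differs from needing a dimer to produce the effect.

We can say that R509H reduces the response at this concentration, but claiming dependence on dimerization risks mistaking weaker drug binding for a lost mechanism. We should run full concentration-response curves for both constructs. A rightward shift to the same plateau would show that the intact interface affects potency but is unnecessary for the full response, whereas a clearly lower plateau at saturation would support a role for dimerization in the effect itself.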